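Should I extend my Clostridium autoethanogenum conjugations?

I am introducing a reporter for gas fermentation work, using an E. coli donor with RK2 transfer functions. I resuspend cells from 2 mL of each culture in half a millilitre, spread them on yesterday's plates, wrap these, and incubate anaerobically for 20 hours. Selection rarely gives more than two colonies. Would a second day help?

Try drier matings first, because extra time leaves wrapped plates wet, and water probably hinders cell contact. Dry the agar unsealed and inverted at 37 °C for one to two days, then make it anaerobic. Transfer is rare, so concentrate about 40 mL of each culture into roughly 100 µL altogether. Spread that and let it dry completely during mating, without wrapping. This advice rests on limited evidence from the related C. ljungdahlii, so split one mixture between fresh and dried plates and compare transconjugants per recipient.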